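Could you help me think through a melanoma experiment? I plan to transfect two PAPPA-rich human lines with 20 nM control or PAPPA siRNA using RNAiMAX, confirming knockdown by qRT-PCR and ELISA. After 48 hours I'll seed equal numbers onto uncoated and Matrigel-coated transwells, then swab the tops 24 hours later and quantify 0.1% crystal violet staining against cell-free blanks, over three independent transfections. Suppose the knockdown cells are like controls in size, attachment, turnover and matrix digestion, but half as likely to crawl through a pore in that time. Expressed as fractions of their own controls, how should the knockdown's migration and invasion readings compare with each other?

Picture one of your knockdown cells at seeding. It has had two days to lose PAPPA, and is now detached, washed and dropped onto a membrane. On the bare insert it attaches, finds a pore and crawls through. On the coated insert it must first get through Matrigel, then make the same crawl. Both readings therefore include the step you have impaired.

The cell could recover PAPPA during the assay, but 48 to 72 hours after transfection is normally well within the period of siRNA suppression. Poorer growth or survival could also mimic reduced motility, but it would take roughly a halving of cell number, and you have stipulated equal turnover. Equal size and attachment likewise make stain a fair measure of cells crossing, with matching blanks removing dye held by the coating.

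Timing could separate the readings if controls finished crossing the bare membrane early and knockdown cells caught up. That would need most of the controls to have crossed, however, and your twofold difference already applies to the full 24 hours. Matrigel delays both groups and lowers both absolute counts, which largely cancels when each is divided by its own control.

I would expect both readings to be about 0.5 of control, giving a ratio of relative invasion to relative migration near 1. The lower invasion signal would be fully explained by the motility defect. Only a clearly larger fractional drop through Matrigel would suggest an additional role in crossing matrix.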